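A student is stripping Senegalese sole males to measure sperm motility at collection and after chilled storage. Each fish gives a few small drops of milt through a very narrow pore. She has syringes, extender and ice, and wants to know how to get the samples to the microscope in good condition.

**What would most people try first?**
They would collect into a dry syringe, discard watery drops, measure the rest and then dilute it.

**Why does that fall short?**
Urine is practically unavoidable in sole milt and appears to activate sperm prematurely. Sorting wastes usable cells, and even a few undiluted minutes cost motility and storage life.

**What should she do instead?**
She should preload the syringe with extender at four times the expected milt volume, draw every drop straight into it, urine included, and mix gently. Subtracting the preload afterwards gives the yield.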